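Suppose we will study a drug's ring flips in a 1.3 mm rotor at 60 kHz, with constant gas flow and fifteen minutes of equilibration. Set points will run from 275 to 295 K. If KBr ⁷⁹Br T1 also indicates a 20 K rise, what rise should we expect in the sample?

Only one method here senses the rotor's interior, and an estimate can be steady under one approach yet move under another. Weak gene flow, for example, can be supported by several small species sets and rejected with all species included.

T1 is our untested approach, and the set points cannot confirm it, because the sample's offset may vary. The rise could be only about 13 K, leaving slopes a third too shallow. T1 can also differ from the KBr shift thermometer by about 10 K. The cause is unknown and results differ between labs, so measure before assuming either rise.

Record both KBr observables and sealed methanol at 275, 285 and 295 K, keeping spinning and flow unchanged. Use methanol's scale if a second method matches its span within 1–2 K.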